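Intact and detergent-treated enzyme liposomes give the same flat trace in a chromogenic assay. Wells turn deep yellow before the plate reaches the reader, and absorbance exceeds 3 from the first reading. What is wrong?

You almost certainly have too much enzyme, so the reaction runs beyond the reader's range before you start, hiding any difference between intact and lysed liposomes.

Run 10-, 100- and 1,000-fold dilutions, diluting before adding a fixed concentration of detergent. Add substrate last, at the reader, and read every 15 to 30 seconds. Compare initial slopes at a dilution that stays linear below an absorbance of about 1.

Include a well with only substrate and buffer. If that also turns deep yellow, the substrate is hydrolysed or a reagent is contaminated, so remake both.

If the rates still match once on scale, remove free enzyme by spin washing or size exclusion and repeat. A persistent match suggests leakage, surface-bound enzyme or a substrate that crosses the membrane.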